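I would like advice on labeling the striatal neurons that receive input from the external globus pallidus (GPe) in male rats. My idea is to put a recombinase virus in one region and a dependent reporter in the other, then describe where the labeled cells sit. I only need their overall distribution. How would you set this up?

First obtain two reference maps from your GPe coordinates in separate rats: anterogradely labeled boutons, and neurons labeled by 5% FluoroGold given at least four days before perfusion. Viral results vary from lab to lab, so you need to see which map your own lot follows.

Use AAV1-Flpo in GPe at 7 × 10^12 vg/mL. You might expect it to reproduce the enormous striatum-to-GPe projection, which FluoroGold shows equally in striosomes and matrix. Instead, it labels matrix almost exclusively, resembling the boutons. Forward transfer is the leading explanation, with selective retrograde uptake still open.

My suggested schedule, which hasn't been weighed against others, is to inject the striatal reporter after a week and perfuse more than two weeks later. Define striosomes by mu-opioid receptor staining and compare them with equal areas of adjoining matrix. In controls, leave out Flpo and add a second-color constitutive reporter with the same capsid as your dependent reporter.

If you see leak, regional bias or a FluoroGold-like pattern, choose another approach. If controls are clean and labeling tracks the boutons, map the cells as putative recipients.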